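The compound S0859 is sold to block bicarbonate transport, but on cultured neurons it can also shut down a major inhibitory receptor within minutes. An experimenter who sees activity change may credit the transporter for the receptor's doing. Responding to a drug identifies something as its intended target only if the alternatives really are unaffected.

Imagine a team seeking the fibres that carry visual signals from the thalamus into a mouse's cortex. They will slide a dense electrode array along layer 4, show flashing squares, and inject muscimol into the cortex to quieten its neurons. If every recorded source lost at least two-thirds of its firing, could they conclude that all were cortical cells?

Cortical cells are the intended target here, like the transporter, and the incoming fibres are the overlooked alternative. S0859 appears to hit its second target directly, whereas muscimol might act on the fibres themselves or remove the cortex's feedback to the thalamus. Nobody has settled which. Either way, the team could declare absent the very fibres they had recorded.

The conclusion would be unsafe, because muscimol can cut these fibres' firing by about 80%. Laboratories report differing results, so the team should find out in its own mice. The clue is a source still ticking over while those around it have virtually stopped. Its spike, averaged across many electrodes, should also show a slow, widely spread second peak lasting over a millisecond. To confirm such a candidate, they should silence the thalamus with tetrodotoxin and check that its remaining spikes vanish.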